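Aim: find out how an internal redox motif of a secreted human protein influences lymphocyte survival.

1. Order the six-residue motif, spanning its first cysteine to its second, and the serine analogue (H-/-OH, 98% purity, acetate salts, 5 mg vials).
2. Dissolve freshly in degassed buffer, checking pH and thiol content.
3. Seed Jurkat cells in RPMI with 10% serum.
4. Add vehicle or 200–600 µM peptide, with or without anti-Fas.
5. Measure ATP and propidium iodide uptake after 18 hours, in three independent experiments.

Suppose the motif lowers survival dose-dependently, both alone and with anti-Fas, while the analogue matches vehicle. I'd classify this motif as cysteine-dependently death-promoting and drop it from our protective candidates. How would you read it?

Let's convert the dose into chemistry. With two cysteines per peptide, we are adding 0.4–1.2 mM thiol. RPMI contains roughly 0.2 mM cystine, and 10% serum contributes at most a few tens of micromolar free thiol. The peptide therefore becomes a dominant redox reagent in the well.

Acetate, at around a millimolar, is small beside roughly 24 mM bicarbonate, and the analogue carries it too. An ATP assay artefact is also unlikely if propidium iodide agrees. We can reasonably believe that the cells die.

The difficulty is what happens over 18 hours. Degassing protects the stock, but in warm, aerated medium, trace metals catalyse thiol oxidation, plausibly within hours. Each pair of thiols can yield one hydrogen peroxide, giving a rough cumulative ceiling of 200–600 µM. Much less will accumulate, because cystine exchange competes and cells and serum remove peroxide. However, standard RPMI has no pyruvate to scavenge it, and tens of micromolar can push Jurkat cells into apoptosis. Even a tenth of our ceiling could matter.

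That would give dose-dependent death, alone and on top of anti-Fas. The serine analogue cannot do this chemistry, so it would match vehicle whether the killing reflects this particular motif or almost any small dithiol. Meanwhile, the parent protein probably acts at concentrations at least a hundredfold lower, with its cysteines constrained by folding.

Are these cysteines even chemically the same as those in the protein? The motif is internal, so both normally sit between peptide bonds. Our hexapeptide begins and ends with them, and H-/-OH means that both ends are free. The first thiol now has an amine beside it, much as in free cysteine, and the last has a carboxylate. A neighbouring amine helps a thiol ionise and bind metals, which could accelerate the very oxidation we have been estimating. We may therefore have created the toxicity by where we cut the sequence. High purity and fresh solutions would not prevent it, and the serine analogue cannot reveal an effect that needs both a thiol and a free end.

I would read the result as cysteine-dependent toxicity of this uncapped peptide and keep the motif among the protective candidates. Peroxide is only a plausible mechanism, but the mismatch with the protein is reason enough to retest. Order the motif and its analogue N-acetylated and C-amidated, and titrate them beside the original from about 10 to 600 µM, alone and with anti-Fas. If capping removes the killing, the artificial ends are implicated, and we can judge protection at doses that are harmless alone.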